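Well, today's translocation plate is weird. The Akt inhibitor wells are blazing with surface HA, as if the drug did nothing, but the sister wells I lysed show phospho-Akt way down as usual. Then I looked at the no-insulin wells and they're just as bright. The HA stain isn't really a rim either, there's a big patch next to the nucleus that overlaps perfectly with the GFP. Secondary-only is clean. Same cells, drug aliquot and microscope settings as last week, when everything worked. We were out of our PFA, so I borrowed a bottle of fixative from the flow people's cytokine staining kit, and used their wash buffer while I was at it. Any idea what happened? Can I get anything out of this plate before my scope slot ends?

You almost certainly permeabilized the cells. Cytokine staining kits are designed to get antibodies inside, so the wash usually contains saponin, and the fixative often does too. Your anti-HA therefore reached the whole reporter pool, including the perinuclear storage compartment, which explains the overlap with GFP and the equal brightness everywhere. Your lysates say the inhibitor worked. Look for "Perm" or saponin on the bottles to confirm.

You can't recover surface HA from these wells, because washing or refixing won't remove the antibody bound inside. The GFP can still tell you where the reporter went, though, so spend your slot on that. Start with basal versus insulin alone. If you have TIRF and a glass-bottomed plate, measure TIRF GFP relative to widefield GFP for each cell. Otherwise, take confocal sections through the middle of the cells and look for a rim and a depleted perinuclear patch.

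If those controls separate, collect 30 to 50 cells per condition at fixed, unsaturated settings, then score rims blind or measure peripheral over total GFP later. Treat this as supporting evidence, since it can't distinguish fused vesicles from those just under the membrane. If the controls look alike after ten minutes, take a few pictures for your notebook and stop. Any spare wells that haven't seen either kit reagent can still be stained properly, but I wouldn't trust unstained wells that had the fixative unless its label shows it is detergent-free.

For the repeat, fix in 4% methanol-free PFA in PBS for 10 minutes, quench with 50 to 100 mM glycine, and keep the block, antibodies and washes free of detergent. The flow group may well have plain PFA too. For extra protection, chill the live cells after stimulation and bind anti-HA on ice for 45 to 60 minutes, then wash and fix, so the primary only ever sees the surface. Check a basal well first, which should have faint HA with no perinuclear patch.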